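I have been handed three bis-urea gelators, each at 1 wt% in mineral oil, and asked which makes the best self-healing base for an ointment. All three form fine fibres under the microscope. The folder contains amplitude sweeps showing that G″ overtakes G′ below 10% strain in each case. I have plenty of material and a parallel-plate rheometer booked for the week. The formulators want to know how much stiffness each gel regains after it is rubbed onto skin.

A quick recovery figure taken after 100% strain could recommend an ointment that stays runny once applied. A fibrillar gel can flow at that strain and heal almost fully, yet lose most of its stiffness after several hundred percent. G″ exceeding G′ only tells me that it has yielded. Much of the network probably survives and reconnects, whereas badly broken fibres struggle to rebuild. Rubbing goes far beyond 100%, so my test must too.

First, I will extend the sweeps to cover 0.01–1000% at 1 Hz and choose a probe strain that is linear for all three, probably 0.05%.

Next, I will load fresh gel and record a stable baseline, G′₀. I will apply 100% for 3 minutes, probe for 30 minutes, and repeat at 200%, 300% and so on to 700%. If recovery is already poor at 100%, I will add lower strains.

Recovery is 100 × recovered G′ / G′₀. Dividing by the previous cycle would hide accumulating damage.

That staircase mixes amplitude with history, so I also need fresh samples at 100%, at 700%, and wherever recovery fell to about half. Each gets three or four cycles of 10 minutes of breaking and 50 minutes of recovery. Timings and probe strain stay identical, and if G′ is still rising, every run gets a longer rest.

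Slip, edge fracture or ejection could imitate damage. I will watch the edge and confirm poor recovery with roughened plates or another gap.

Finally, I will report mild and severe recovery with their strains and durations, and rank mainly on the severe figure. The crossovers cannot rank healing for me. The evidence behind 700% is thin, so I will treat it as a starting upper limit and let my matched runs show how these gels behave.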